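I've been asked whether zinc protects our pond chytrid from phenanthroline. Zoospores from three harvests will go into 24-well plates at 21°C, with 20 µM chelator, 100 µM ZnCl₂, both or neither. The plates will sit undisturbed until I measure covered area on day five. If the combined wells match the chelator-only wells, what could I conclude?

My question is about staying alive, but to add area a spore must also grow, with the chelator still around it. Whenever a signal asks for a second achievement, cases that manage only the first get counted as failures. Fly geneticists face this with recombination reporters placed inside native genes. Some stay dark, possibly because the cell silences that gene, so darkness needn't mean that recombination failed.

My dark cell would be a living, arrested spore, which covers about as little plastic as a dead one. Matching wells would show only that zinc doesn't support growth during exposure. Writing "no protection" could bury a real effect.

Metal can keep chelator-treated zoospores alive without letting them grow, though not demonstrably in every species. So I'll image on day five, give every well 1 mL of medium without chelator or added metal, and check that the spores remain. On day nine I'll image with the same settings. More developing sporangia in the combined wells than in identically handled chelator-only wells would mean that zinc preserved the ability to recover.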